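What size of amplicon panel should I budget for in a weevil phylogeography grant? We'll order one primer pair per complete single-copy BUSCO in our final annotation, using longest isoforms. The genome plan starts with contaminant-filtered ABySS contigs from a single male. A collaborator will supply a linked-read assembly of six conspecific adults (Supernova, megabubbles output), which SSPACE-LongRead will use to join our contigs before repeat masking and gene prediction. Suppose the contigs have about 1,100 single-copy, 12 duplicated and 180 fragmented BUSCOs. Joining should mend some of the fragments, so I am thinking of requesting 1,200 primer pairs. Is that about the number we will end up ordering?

Reaching 1,200 requires mending about 100 of the 180 fragments while nearly all the existing single-copy genes stay single. Your starting contigs look suitable, since 12 duplicates suggest little retained haplotype redundancy. Using longest isoforms prevents splice variants from counting as duplicates, and contaminants are already filtered. Masking and gene prediction may lose some genes, but usually a modest share.

The joining step needs more thought. SSPACE-LongRead was designed for long reads, originally from bacterial genomes, where a contig that fits in several different neighborhoods is reasonably treated as a collapsed repeat and can be placed more than once. Your guide sequences are quite different. Megabubbles output writes alternative haplotype arms as separate records, and Supernova expects one diploid individual. Six adults contribute up to twelve haplotypes, so the same locus may appear on several long, divergent sequences.

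The scaffolder could therefore read allelic alternatives as separate genomic locations and copy your male's contigs into each. Clean starting contigs would not prevent that, and repeat masking would not remove the extra gene copies. They would be annotated as separate genes and survive the longest isoform filter. Total BUSCO completeness could even improve while the single-copy category, which determines your order, shrinks sharply.

So I would not expect 1,200 from this pipeline. I think a substantial shortfall is more likely than a gain, possibly leaving only several hundred eligible loci, although the size of the drop is uncertain and depends on redundancy in your collaborator's assembly. Most of the excluded genes would still be truly single-copy in the weevil.

I would budget for about 1,100 pairs and change the selection rule to use the complete single-copy BUSCOs in the original male contigs, since amplicon design needs little long-range continuity. Before using the joined assembly for anything else, run BUSCO on it and see whether duplicates have jumped from 12.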